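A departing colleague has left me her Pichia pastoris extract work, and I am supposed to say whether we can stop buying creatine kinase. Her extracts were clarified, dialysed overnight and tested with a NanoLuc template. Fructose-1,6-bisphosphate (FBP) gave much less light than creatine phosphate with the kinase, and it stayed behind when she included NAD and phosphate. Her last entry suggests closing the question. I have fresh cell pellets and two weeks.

At first the supplemented reactions look decisive. But they only show that two additives were insufficient. Overnight dialysis removes small molecules broadly, and I do not know which ones glycolysis is missing. FBP cannot work without that pathway, while creatine kinase can.

The pellets are therefore best spent on extract that stays out of the dialysis bag. That simpler preparation may put FBP ahead by about a factor of two, although the evidence is too slight to assume it.

In week one, I will bead-beat cold with 0.5 mm zirconia beads for two 15-second cycles, then spin at 1,500 g for five minutes and 8,000 g for ten. I will dialyse an aliquot for reference and run all four pairings of extract and energy source, with 20 mM substrate, 35% extract, NanoLuc and template-free controls. NAD stays out unless it proves useful, since it can cost yield in crude extract.

In week two, I will adjust FBP alongside magnesium, buffer, potassium and nucleotides, give the creatine mix its own tuning, and repeat with new extracts. If crude extract with FBP does at least as well, we can cancel the kinase.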